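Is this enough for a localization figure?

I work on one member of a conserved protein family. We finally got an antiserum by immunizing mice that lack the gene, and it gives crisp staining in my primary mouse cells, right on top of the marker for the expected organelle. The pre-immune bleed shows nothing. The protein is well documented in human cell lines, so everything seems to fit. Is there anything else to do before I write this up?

Yes. Above all, find out how much of your protein and its relatives these particular cells contain. A protein that is plentiful in human lines can be barely detectable in the corresponding mouse cells.

This matters because knockout mice can make antibodies against paralogs they still express, despite self-tolerance. Roughly, your target contributes T/(T + rP) of the signal, with T its abundance, P the paralog's abundance and r the serum's relative reactivity toward the paralog. With almost no target, almost everything you see could be paralog. Your marker cannot separate relatives that share an organelle, and your pre-immune bleed predates any cross-reactive antibodies that immunization induced.

I would work in this order.

1. Run lysate from your exact cells next to a target-rich tissue and probe for every family member. Put purified standards on each blot so you can compare amounts. Try 2–8 ng against 25 µg of lysate, then adjust until they bracket your bands.

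2. Identify the bands in a tissue that makes both proteins. Yours should disappear in its knockout. One that stays, but fades in a paralog heterozygote and disappears in that paralog's knockout, belongs to the paralog.

3. Stain wild-type, target-null and paralog-null cells under the same conditions. Verified knockdowns can substitute. Signal left in target-null cells is not your protein, and losing it when the paralog is removed tells you its source.

4. If you find cross-reaction, try adsorption against purified paralog and repeat the validation. If you cannot detect the target, change to cells that express it, although a negative blot does not prove complete absence.

The evidence for this failure comes from blots in one family, so I cannot tell you how common it is. Step 3 settles it for your staining. Meanwhile, say only that the antiserum labels the organelle. Even a cross-reactive serum remains useful on blots where the bands separate.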